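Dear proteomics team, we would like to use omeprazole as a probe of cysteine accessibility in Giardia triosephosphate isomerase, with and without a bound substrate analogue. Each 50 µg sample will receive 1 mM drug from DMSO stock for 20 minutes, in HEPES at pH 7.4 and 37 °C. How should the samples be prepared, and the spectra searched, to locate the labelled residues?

Thank you for including the conditions. A targeted search finds only the products that we tell it about, and a probe used without its customary activation may not give its customary product. Omeprazole's well-known disulfide forms after exposure to acid, which your samples won't have. If we searched only for that adduct, we could miss labelled peptides and report accessible cysteines as buried.

On your enzyme, unacidified drug gives adducts that withstand reduction. DTT ends the reaction without freeing the modified thiols or reviving activity. The link is probably a carbon-sulfur bond at benzimidazole carbon 2, often with the pyridine portion lost.

Please stop each reaction with 5 mM DTT for 15 minutes, then centrifuge, desalt and remeasure the protein, since modified enzyme can precipitate. Send a drug-free control too. We will digest the samples and search the tandem spectra for both benzimidazole-only and two-ring adducts on cysteine.

Simple methoxybenzimidazolyl substitution predicts +146.05 Da, but the structure is unsettled, so we will allow for a shift near +148.06 Da as well. We will also reduce a portion under denaturing conditions. A buried disulfide should disappear in that portion, whereas a thioether should remain on its peptide.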